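You see a yeast mutant thriving on calcofluor, a dye that stops chitin-rich cells growing, and you conclude that its chitin hasn't recovered. Too quick! A moderate dose can miss partial recovery. Yet simply adding more can stop mutants that have no extra chitin.

Now picture embryonic neurons on stripes of a guidance protein. One population avoids the stripes while another spreads evenly, probably receiving too little signal. With fivefold more protein, the second gathers on them. Both tests can turn "responds less readily" into "doesn't respond".

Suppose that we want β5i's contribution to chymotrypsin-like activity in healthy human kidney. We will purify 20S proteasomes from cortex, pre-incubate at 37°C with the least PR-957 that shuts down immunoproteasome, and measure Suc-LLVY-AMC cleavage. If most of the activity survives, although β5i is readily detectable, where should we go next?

Ask who set the dose. It was a ready responder, and anything with a higher threshold can hide behind that choice. Immunoproteasome is our stripe-avoiding neuron, and kidney's intermediate proteasomes may include the seemingly indifferent one. We would call their activity standard and shortchange β5i. The yeast warn us against just pouring in more, because β5 would succumb. They can be moved to a better medium, whereas we need dose curves.

The particle that needs extra PR-957 is β1–β2–β5i. We don't know why, and the evidence comes from engineered cells. So titrate all four subtypes and the kidney preparation from 10 nM to 10 µM. Take the dose that fully blocks this least sensitive β5i subtype and spares standard proteasome. Finally, immunodeplete β5i. If it was supplying the resistant activity, that activity should drop.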